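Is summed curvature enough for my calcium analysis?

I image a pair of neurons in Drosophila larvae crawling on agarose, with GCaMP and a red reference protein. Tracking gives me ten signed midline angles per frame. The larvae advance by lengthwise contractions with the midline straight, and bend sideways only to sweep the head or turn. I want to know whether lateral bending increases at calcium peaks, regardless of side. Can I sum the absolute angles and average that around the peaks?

Summed angles can conceal a change when they combine two kinds of bending whose amplitudes move in opposite directions. That happens in crawling C. elegans, where stronger undulation tends to accompany weaker turning. There you would reconstruct the wave from the first two posture components, or eigenworms, treat the remainder as turning, and average each amplitude around peaks during forward movement.

Your larvae, however, travel with a straight midline. They have no lateral propulsive wave that could fade as a turn develops, so that cancellation cannot arise. Your leading components would mostly describe the sweeps and turns themselves. Go ahead with the sum.

1. Remove frames with a badly fitted midline, and lightly smooth the angles, since absolute values turn jitter into apparent bending.
2. Calculate B = Σ|θᵢ| over the ten angles in each frame.
3. Detect peaks in the green-to-red ratio with one rule for all larvae, chosen without looking at B.
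4. Extract B around every peak. Compare a window near the peak with a baseline before the calcium rise, matching the window lengths to your transients. Show the full time course too, because the indicator lags firing.
5. Average the events within each larva, then estimate the change and its confidence interval with larvae as the replicates.
6. Repeat the calculation with calcium traces shifted by large random offsets to see what chance alignment produces.
7. Run it on the red channel alone. Bending can move cells out of focus, and a matching effect there would point to motion artifact.

Label backward crawling and examine it separately, in case these cells also respond during it. Keep the stops in which head sweeps occur, since those contain the bending you care about. A rise in B that survives the controls means activity accompanies greater lateral bending. Showing that the neurons cause it would take a manipulation.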